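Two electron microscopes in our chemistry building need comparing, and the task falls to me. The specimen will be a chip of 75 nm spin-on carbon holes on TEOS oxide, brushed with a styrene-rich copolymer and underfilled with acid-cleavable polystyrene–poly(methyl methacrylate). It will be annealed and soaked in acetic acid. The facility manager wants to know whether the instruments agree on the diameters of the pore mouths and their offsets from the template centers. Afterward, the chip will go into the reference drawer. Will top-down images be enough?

They will. I do know that this preparation leaves a polymer plug tens of nanometers thick beneath each opening, and that top views miss it. It matters when someone treats the pore as open to the floor and chooses an etch on that basis. Here, the manager wants mouth diameter and position, and the chip is going into a drawer. Both quantities are at the surface, whatever lies underneath and however it got there.

So I can plan an ordinary imaging comparison.

First, I'll prepare the chip as specified, with a 30 minute anneal at 230 °C and 5 minutes in glacial acetic acid. I'll choose several fields near recognizable landmarks so that I can find the same holes on both instruments.

Next, I'll set the microscopes to matching accelerating voltage, pixel size and dose as closely as they allow, with the stage untilted. I'll focus beside each field to limit beam exposure. Because the beam can alter polymer and deposit carbon, I'll image half the fields on one microscope first and half on the other first.

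Then I'll apply a single edge-finding rule to all the images. For each mouth, I'll calculate the equivalent diameter as twice the square root of its area divided by π. I'll fit the surrounding template rim and calculate the offset as the distance between its center and the pore's center.

Finally, I'll pair the measurements hole by hole and subtract one instrument's value from the other's. The mean difference will give the systematic disagreement, and the standard deviation of the differences will show the scatter. I'll report both, for surface diameter and for placement, alongside the imaging settings.

Cross-sectioning would add nothing to this comparison, and an oxygen etch could change the very rims I'm measuring. I'll book both microscopes and take the top-down images.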